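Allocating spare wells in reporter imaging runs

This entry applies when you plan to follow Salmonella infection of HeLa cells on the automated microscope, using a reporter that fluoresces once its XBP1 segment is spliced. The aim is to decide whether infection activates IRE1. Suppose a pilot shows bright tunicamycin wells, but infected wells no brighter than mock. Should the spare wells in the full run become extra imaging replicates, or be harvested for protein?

Harvest them for protein, and keep the imaging you already planned. In Salmonella-infected epithelial cells, IRE1 can be phosphorylated and signal to JNK while splicing stays flat, and extra images of a splicing reporter cannot reveal that. Labs disagree on this pattern, so establish whether your cultures show it.

1. Lyse infected and mock wells at about 1, 4, 8 and 20 hours, in three independent experiments. Protect the first harvest, because phosphorylation can rise by 1 hour and then decline.
2. Treat control wells with tunicamycin at 2 µg/ml for 6 hours. A negative result is readable only if the assays work.
3. Blot for phospho-IRE1 (Abcam ab48187) and total IRE1 (Cell Signaling 3294), each at 1:1000. Plot their ratio separately from fluorescence. This is the step that matters most, since it exposes any mismatch.
4. If only phosphorylation increases, knock down IRE1 with 5 nM pooled or 50 nM individual siRNAs, 48 hours before infection. Verify the band and test phospho-JNK or E2F1 loss, because phosphorylation by itself proves neither cleavage nor signalling.
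5. Compare the kinase inhibitor KIRA6 (0.5 µM, for 24 hours before and during infection) with the RNase inhibitor 4µ8C (50 µM for 1 hour before, then 25 µM). KIRA6 can reveal an IRE1 requirement for E2F1 loss that 4µ8C misses. It also reduces infection, so read it alongside the knockdown.
6. To explore a mismatch, blot for RTCB (Proteintech 19809-1-AP, 1:1000). Loss of this ligase may explain flat splicing, but so may weak or brief cleavage. Blame RTCB only if it falls and restoring it restores splicing.
7. Match the claim to both readouts. If both rise, keep using the reporter under these conditions. If neither rises with working controls, report no detectable activation. If phosphorylation alone rises, report it and any IRE1-dependent signalling separately from splicing.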